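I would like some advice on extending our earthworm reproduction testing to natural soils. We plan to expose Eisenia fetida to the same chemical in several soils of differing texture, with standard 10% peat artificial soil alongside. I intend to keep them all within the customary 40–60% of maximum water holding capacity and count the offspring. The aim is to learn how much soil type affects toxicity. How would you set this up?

Give every soil the same suction, pF 1.6 (−40 hPa). Pore sizes differ, so your customary range can leave water much less available in natural soil than in artificial soil.

Measure a retention curve for each soil at test packing. Your gravimetric target is volumetric water content at pF 1.6, multiplied by water density and divided by dry bulk density. Artificial soil needs about 55% of capacity, while natural soils can need 65–80%. This yields valid controls, without any demonstrated gain in offspring over 60%. Use the calculated targets even where they exceed your range.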